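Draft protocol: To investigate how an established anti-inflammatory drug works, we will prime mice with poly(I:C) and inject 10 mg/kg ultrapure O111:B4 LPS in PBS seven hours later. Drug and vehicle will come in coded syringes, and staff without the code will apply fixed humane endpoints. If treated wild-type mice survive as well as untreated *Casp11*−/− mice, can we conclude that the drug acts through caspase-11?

Comments: Biased endpoint calls are a natural concern, but the coding answers it.

The weak link is inferring a shared target from a shared outcome. Where several things are jointly required, removing any of them gives the same result.

At this dose, both TLR4 and caspase-11 can be required for death. A drug that only suppresses TLR4 could match the knockouts and be assigned the wrong mechanism, so your conclusion would not follow.

Priming by itself does not make TLR4 dispensable. The challenge must also be lethal in its absence:

1. Pilot around 25 mg/kg in PBS, a figure needing local confirmation, in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice.
2. Observe beyond 48 hours, and choose the lowest dose at which *Tlr4*−/− mice reliably reach endpoints and *Casp11*−/− mice retain an advantage.
3. Plan for only 20–30% survival among caspase knockouts, without lowering the dose to raise it.
4. Require protection in *Tlr4*−/− mice, plus binding or enzyme evidence, before naming caspase-11 as the target.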